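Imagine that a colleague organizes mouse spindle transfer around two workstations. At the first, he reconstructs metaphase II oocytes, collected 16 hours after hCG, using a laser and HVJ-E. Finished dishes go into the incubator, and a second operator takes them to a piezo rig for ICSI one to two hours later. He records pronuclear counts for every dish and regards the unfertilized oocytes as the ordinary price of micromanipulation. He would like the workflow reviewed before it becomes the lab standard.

The handover may be running in the wrong direction. Some mouse oocytes that are fused and then left to recover resume meiosis with no sperm inside. This order yields normal fertilization about 20 percentage points below injection first, and his records cannot reveal that, since every dish follows the same schedule.

To reverse it, start at the piezo rig. Inject a few intact recipients and pass them directly into 2.5 µM cytochalasin B for 5–10 minutes. The other operator then removes their spindles and fuses in the donor karyoplasts right away. Done like this, fertilization remains close to that of ICSI alone.

Because the outcome varies from one lab to another, he should spend several sessions sharing age-matched oocytes among the two workflows and an ICSI-only group. He should note how many survive, and separately what share of survivors show two pronuclei and a second polar body. If both workflows equal the control, his present arrangement can stay. If the reversed one is consistently better, he should make it the standard.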